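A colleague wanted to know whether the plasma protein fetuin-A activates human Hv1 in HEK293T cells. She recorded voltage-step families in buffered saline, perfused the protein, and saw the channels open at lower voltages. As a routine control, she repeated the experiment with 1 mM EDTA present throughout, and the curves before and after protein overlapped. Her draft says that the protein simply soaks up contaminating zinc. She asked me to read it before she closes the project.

The draft's conclusion goes beyond this control. EDTA alone shifts Hv1 activation by approximately −40 mV in these cells. If gating has already moved as far as it can, a protein that binds the channel will also produce overlapping curves. Albumin behaves this way, losing its gating effect in chelator while still associating with Hv1.

She should plot the absolute half-activation voltages for saline, protein, EDTA and the combination, after checking that their pH matches. That will reveal how far EDTA moved her baseline.

The deciding recordings belong in chelator-free saline. She should compare wild type with H140A, which has much lower zinc affinity. Similar responses would weigh against her zinc explanation, and a much smaller mutant response would support it. Next she should ask whether S3–S4 loop substitutions change sensitivity, remembering that H193 also binds zinc. FRET, with an unrelated protein of comparable mass as a control, would test association independently.

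For now, the draft should leave the mechanism open. Metal removal remains possible, but direct action has not been excluded.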